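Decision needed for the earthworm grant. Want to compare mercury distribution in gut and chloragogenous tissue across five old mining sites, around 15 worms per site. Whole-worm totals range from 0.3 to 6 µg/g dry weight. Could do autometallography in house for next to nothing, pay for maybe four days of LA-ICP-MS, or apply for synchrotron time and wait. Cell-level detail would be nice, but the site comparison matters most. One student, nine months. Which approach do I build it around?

Build it around LA-ICP-MS, which gives numbers you can compare between sites. Autometallography detects only some mercury forms and also picks up other metal sulfides, while synchrotron time is too uncertain for nine months.

Four days allows roughly 20 minutes per worm, so run replicate transects at 20 to 30 µm and map only a few. Depurate for 48 hours, freeze, and cryosection the same body region. Randomise sites across days and use mercury-spiked gelatine standards.

Spend the first half day checking sensitivity and washout on your lowest and highest worms. If the lowest are undetectable, use larger spots or fall back on direct mercury analysis of dissected tissue, accepting that gut and chloragogenous tissue separate poorly. Keep adjacent sections for autometallography to add cell-level illustrations.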